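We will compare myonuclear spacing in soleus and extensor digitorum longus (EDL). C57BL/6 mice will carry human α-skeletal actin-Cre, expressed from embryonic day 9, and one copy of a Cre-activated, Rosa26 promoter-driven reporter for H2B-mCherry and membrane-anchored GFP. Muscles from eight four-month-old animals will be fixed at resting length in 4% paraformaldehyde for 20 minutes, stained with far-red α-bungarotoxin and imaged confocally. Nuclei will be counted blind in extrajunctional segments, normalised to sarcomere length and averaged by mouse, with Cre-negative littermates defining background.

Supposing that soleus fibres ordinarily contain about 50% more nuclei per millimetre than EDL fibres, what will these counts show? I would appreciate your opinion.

The counts will reflect the true difference provided that the reporter marks myonuclei equally completely in both muscles and leaves the fibres essentially normal.

Incomplete labelling is the first consideration. Skeletal actin-Cre is active in both slow and fast fibres, and recombination is permanent. Because a fibre is a syncytium, H2B-mCherry made from recombined nuclei can also enter their neighbours, including recently added ones. Rosa26 expression is modest and may vary with fibre type, but counting requires only that nuclei exceed background. About a third of soleus nuclei would have to be missed, with none missed in EDL, to erase the difference. That is unlikely with a stable, concentrated histone label and brief fixation. Satellite, endothelial and connective tissue nuclei should remain unlabelled, which prevents the richer capillary supply of soleus from inflating its count.

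Lifelong fluorescent protein expression could in principle disturb chromatin, contraction or transmission. Such toxicity is chiefly a concern with strong overexpression, however, whereas one Rosa26-driven copy should contribute only a small fraction of total histone and membrane protein. Altering the comparison would require substantial remodelling that affected the two muscles differently, and nothing here suggests it.

The counts should therefore show about 1.5 times as many nuclei per millimetre in soleus as in EDL, with the same ratio per sarcomere once stretch is normalised. Mean axial spacing in soleus will be about two-thirds of that in EDL. Three-dimensional nearest-neighbour distances need not follow that exact ratio, since they also depend on fibre girth.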